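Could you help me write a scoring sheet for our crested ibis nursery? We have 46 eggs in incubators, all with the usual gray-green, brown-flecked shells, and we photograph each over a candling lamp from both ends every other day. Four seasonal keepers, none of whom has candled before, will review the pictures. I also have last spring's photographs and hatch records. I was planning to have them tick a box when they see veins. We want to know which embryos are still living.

Build the sheet around the air-cell boundary. Flecked shells can hide veins and blood rings, so your tick box would put living embryos on the dead list. The boundary stays crisp in life and blurs as dead contents break down.

1. Tell keepers to find the bright air space in the blunt-end picture. A sharp, smooth border means ALIVE, a blurred border or vague cavity means NOT ALIVE, and a poor picture is UNREADABLE. Missing veins do not indicate death.
2. Supply age-matched examples from last spring. The border sharpens over Days 7–12, so earlier blur proves nothing.
3. Settle doubts from the pointed end, where a uniformly dark, distinctly edged shadow supports life.
4. Check Days 4–6 for a growing, well-defined shadow. Infertile eggs never develop one, and they also lack a sharp border.

This cue is unproven on its own, so pilot it blind on archived pictures outside your reference set. Calculate each keeper's fraction correct for living and dead embryos separately, and kappa between keepers. Have an experienced colleague recandle every egg before disposal.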